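The primers HepF300 and HepR900 were designed to find *Hepatozoon*, a reptile blood parasite. In mixed infections they preferentially copy certain relatives, whose product swamps the reaction, so the intended target goes unrecorded despite being present.

Short-read bacterial assemblies undercount transfer RNA genes for another reason. These genes cluster in repeats that reads cannot span, and whole clusters fall out regardless of depth. What the cases share is that recovery depends on sequence as well as abundance.

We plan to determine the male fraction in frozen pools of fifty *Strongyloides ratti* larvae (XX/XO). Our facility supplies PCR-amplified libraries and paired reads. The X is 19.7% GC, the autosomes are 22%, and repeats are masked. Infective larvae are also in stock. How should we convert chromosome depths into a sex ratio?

These depths also come through a selective step, so poor recovery can resemble rarity. The X stands where the overlooked parasite and genes stood, and its shortfall would be counted as males.

XX larvae can give an X:autosome ratio around 0.68, probably because their AT-richer X amplifies less well. Uncorrected, that means 64% males where there are none. Experience elsewhere is mixed, so check locally.

1. Make replicate libraries from infective larvae, which are all XX.
2. Match the pools' DNA input, polymerase, cycles, platform and filters.
3. Measure the depth ratio in these controls (b) and in each pool (R).
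4. Calculate the male fraction as 2(1 − R/b), and recalibrate if estimates fall well outside 0–100%.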